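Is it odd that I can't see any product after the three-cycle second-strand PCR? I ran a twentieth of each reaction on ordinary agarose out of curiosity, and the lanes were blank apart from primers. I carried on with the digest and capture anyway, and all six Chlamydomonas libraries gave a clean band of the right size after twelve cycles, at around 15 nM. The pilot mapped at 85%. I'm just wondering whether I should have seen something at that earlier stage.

No, that isn't odd. A blank lane is what I'd expect at that stage, and your libraries sound good.

Those three cycles are there to make the cDNA double-stranded for the digest, and they amplify it only a few-fold at most. You then loaded just 5% of the reaction. Ordinary agarose needs a few nanograms in a sharp band to show anything, and cDNA is spread over a wide range of sizes, so you would need tens of nanograms or more in the lane to see even a faint smear. The primers show up because they are in large excess and all run in one place.

The results that matter came later. All six libraries gave a clean band of the right size, 15 nM after twelve cycles is ample for sequencing, and 85% mapping shows that the pilot is mostly real Chlamydomonas sequence. Carry on with the same protocol, and don't add cycles to make the intermediate visible, as that would only add bias and duplicates.

If you'd like a checkpoint for future batches, either of these would do:

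- You can run 1 µl of cleaned-up product on a high-sensitivity Bioanalyzer or TapeStation assay, where you may see a broad hump from several hundred bases to a few kilobases. With low input, even that can look flat.
- You can run qPCR on a small diluted aliquot for an abundant transcript such as RBCS2, which is more sensitive and lets you compare against a batch that worked.

Neither is necessary while the preps behave like this, though it is worth freezing a few microlitres from that stage so you can trace the problem if a later batch fails.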